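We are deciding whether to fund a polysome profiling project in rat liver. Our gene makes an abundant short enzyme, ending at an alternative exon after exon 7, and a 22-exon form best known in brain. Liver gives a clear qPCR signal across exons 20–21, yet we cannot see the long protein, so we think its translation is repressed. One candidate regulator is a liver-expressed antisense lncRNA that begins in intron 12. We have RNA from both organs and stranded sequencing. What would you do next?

The usual practice is to take a far 3′ junction as proof of the long mRNA, but that assumes every transcript containing it began at the gene's main promoter. Your lncRNA's promoter could work in both directions, making a sense RNA that splices an unannotated first exon onto exons 13–22. Mouse heart makes such a non-coding RNA at Trdn. You might therefore have very little long message to repress. Sequencing the amplicon or reverse transcribing only one strand won't help, because the products are identical.

First, remeasure with a forward primer in exon 12, upstream of that promoter, and a reverse primer in exon 13. Run the old pair alongside. For each assay, calculate Q = E^(Cq of brain − Cq of liver), where E is the amplification factor per cycle. A much larger Q at exons 20–21 points to an internal start.

The mouse precedent doesn't settle your case, so look for sense coverage resuming in intron 12 and confirm it by 5′ RACE. Fund the profiling only if appreciable long mRNA remains with the new primers.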